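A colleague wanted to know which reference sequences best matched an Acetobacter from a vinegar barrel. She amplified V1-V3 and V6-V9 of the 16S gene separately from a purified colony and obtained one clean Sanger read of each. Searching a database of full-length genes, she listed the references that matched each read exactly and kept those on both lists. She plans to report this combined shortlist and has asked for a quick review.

Each region gave one clean sequence that was matched directly, so no read counts were fitted. Combining regions can add candidates when a mixture model fits community read counts and recruits extra references to explain PCR bias or sequencing errors. That situation calls for comparing single-region and joint reconstructions. Her shortlist, however, is a true intersection, which cannot be longer than either starting list, however unevenly the two PCRs amplified. Her approach is sound, and she should report the shared references as planned.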